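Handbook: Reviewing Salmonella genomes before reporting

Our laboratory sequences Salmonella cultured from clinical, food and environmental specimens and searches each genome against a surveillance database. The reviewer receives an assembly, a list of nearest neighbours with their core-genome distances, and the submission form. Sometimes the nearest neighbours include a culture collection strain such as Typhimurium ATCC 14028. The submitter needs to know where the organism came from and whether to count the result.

Do not cancel a result because of this match. Descendants of ATCC 14028 occur in patients, livestock, produce and rivers. Many match laboratory stocks exactly, while stocks themselves often differ by a few single nucleotide polymorphisms, so no distance cutoff identifies the origin.

1. Record three possible explanations: contamination or mix-up, laboratory-acquired infection, and acquisition from food, animals or the environment. Choosing too early can erase a case or hide a food source.

2. Ask every laboratory that handled the specimen which controls it uses and when, because practice varies. Simultaneous manual handling makes contamination more plausible, and absence of the strain makes it unlikely.

3. Compare the whole assembly with the reference and its neighbours, since core comparisons omit acquired DNA. First exclude contaminating DNA and sequencing controls. Engineered markers or transposons indicate laboratory origin, while newly acquired natural plasmids or prophages favour time outside. Most genomes have neither, so absence settles nothing.

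4. Review the neighbours' sources, dates and places, and confirm important details with submitters. Recovery by independent laboratories that do not use the strain supports real circulation. Always do this before assuming that another control strain circulates, because evidence beyond ATCC 14028 is thin.

5. For patients, ask about food, animals, laboratory work, practical classes, household contacts and biological waste transport. Laboratory exposure can be indirect, and having no laboratory link does not imply contamination.

6. Reculture the original specimen or, preferably, have a fresh one tested independently. Resequencing the isolate cannot exclude contamination that happened before it was picked.

Meanwhile, report: "This isolate belongs to a lineage found both in laboratory stocks and in real infections. Its source is unresolved." Keep a symptomatic, culture-positive patient as a provisional case unless independent evidence indicates contamination, which does happen. Do not link cases on similarity alone, because identical core genomes occur in unrelated settings.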